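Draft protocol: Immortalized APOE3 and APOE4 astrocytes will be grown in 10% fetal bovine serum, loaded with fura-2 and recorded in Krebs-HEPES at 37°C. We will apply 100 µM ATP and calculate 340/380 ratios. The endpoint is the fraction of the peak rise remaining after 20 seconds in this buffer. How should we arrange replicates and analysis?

Comments: Uneven dye loading is a common fear, but taking ratios largely cancels it. Moving live cells into a simpler solution is more interesting, since unequal reactions to it can corrupt a comparison. Saline dilution kills yeast mutants that cannot make trehalose, probably osmotically, and so biases their colony counts. Here, 2-5 minutes without serum raises APOE3 peaks to APOE4 levels, erasing a roughly 2.5-fold difference.

That spoils a comparison only if it distorts the difference being measured. Your endpoint is persistence, which remains distinct in saline: expect APOE4 to retain about 70% and APOE3 about 35%. Keep your buffer and proceed.

1. Record both lines on each day, alternating their order.
2. Subtract background at each wavelength, then divide the rise above rest at 20 seconds by the peak rise.
3. Average within each passage, and compare genotypes across at least three passages.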